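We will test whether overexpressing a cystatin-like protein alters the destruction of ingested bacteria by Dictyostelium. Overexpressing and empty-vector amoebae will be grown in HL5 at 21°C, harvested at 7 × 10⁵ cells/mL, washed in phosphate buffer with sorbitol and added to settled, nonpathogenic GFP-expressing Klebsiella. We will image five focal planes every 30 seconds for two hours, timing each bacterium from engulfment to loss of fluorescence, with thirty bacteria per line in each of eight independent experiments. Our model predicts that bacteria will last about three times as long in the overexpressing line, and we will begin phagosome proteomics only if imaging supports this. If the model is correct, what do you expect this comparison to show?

What you can see depends on where the control survival time falls within your recording. Nonpathogenic Klebsiella are easy prey for Dictyostelium, and I would expect fluorescence to disappear within several minutes to perhaps a quarter of an hour after engulfment. Tripling that gives roughly fifteen to forty-five minutes.

If destruction took under a minute, frames every 30 seconds would blur the difference. If it took an hour, the film would end before most bacteria in the overexpressing line went dark. Your case should sit comfortably between those limits, although bacteria swallowed late will have less time to be followed.

Harvest density could matter because starving or crowded amoebae change their physiology. At 7 × 10⁵ cells/mL, both lines should be growing exponentially, and both then spend the same time in buffer. Any difference in uptake is also largely dealt with by starting each clock at engulfment.

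The readout is a more serious question, since GFP can be quenched by acid without being digested. If that happened immediately in every phagosome, slower destruction could be hidden. However, the GFP is inside the bacterium, which should shelter it until the envelope or pH control fails. Loss of fluorescence is therefore a reasonable marker of lethal damage, and a model in which bacteria stay intact longer predicts a delay in it. It would not by itself show that protease inhibition was responsible.

Bleaching should cause gradual fading, including in uneaten bacteria, which is distinguishable from abrupt extinction. Five planes should prevent most losses through defocusing, and eight independent experiments should be ample for a threefold effect unless daily variation is extreme.

If the model is correct, I expect a clear shift towards longer survival in the overexpressing line, with a median about three times the control and most bacteria still eventually going dark. I am fairly confident of detecting that, though less sure of the absolute times. Run it as planned, keeping bacteria still fluorescent at the end as censored observations and comparing the lines within each experiment. A consistent delay of about that size would justify starting the proteomics.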